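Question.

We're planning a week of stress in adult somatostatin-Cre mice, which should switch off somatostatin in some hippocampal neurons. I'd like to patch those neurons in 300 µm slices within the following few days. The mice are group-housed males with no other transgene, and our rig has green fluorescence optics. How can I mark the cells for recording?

Best answer. Your treatment removes the trait by which you know your targets. Whenever that happens, the strongest responders drop out of one assay, though another with different requirements may still find them. Impaired T cells in tumours, for instance, can escape a receptor-binding probe yet register in a cytokine test, probably because the probe needs more or stronger receptors.

Your two assays are somatostatin staining and Cre recombination. If you assume that failing the first means failing the second, you may reject as leak exactly the cells you want.

In mouse pups, cortical neurons can hold Cre after recently losing detectable marker RNA and protein, so a fast Cre-dependent virus reaches them with no reporter cross. That evidence concerns other drivers, so test yours. Stain for Cre alongside somatostatin protein, and separately its transcript, in stressed and control mice on the intended injection day. Look for unchanged Cre totals with a larger somatostatin-negative fraction. If you find that, inject a Cre-dependent herpes GFP vector on that day, allow about three days, and patch green cells, classifying them afterwards.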